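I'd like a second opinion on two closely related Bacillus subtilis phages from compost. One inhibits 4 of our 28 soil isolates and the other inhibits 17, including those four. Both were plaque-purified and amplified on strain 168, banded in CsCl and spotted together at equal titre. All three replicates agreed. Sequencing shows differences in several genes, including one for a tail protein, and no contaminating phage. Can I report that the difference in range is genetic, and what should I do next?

Yes, that is the reasonable reading. A severalfold gap can arise without any genetic difference when stocks were last grown on different bacterial strains. Both of yours came from 168, so the producer is already held constant, and you need no second host to support this comparison.

Report the two counts with the strain-by-strain scores, distinguishing clear from turbid zones and naming 168 in the methods. The Dice similarity is twice the shared count divided by the summed counts, or 8/21, about 0.38. Mention that the narrower range lies wholly within the broader one. Matching titres deals with dose, and banding makes soluble inhibitors unlikely.

Next, plate dilutions on the responsive isolates and divide each titre by the titre on 168. This shows where the phages form plaques efficiently, which concentrated spots cannot establish.

The tail protein is a sensible candidate, but the other sequence differences remain in contention. Adsorption assays on a few of the thirteen isolates that distinguish the phages would show whether attachment explains the gap.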